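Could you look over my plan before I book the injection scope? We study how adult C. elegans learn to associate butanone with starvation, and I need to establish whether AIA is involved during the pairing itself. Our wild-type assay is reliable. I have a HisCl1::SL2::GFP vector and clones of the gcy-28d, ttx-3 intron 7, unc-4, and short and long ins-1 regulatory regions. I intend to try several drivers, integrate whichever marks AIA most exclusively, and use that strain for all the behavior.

I would change your selection rule. The most exclusive strain may learn normally even though AIA participates, probably because other neurons can stand in for it. Obtain a defect with wider silencing first, then see whether giving AIA back repairs it.

First, make several gcy-28d lines and record the fraction of animals expressing GFP in every labeled cell. Expect substantial differences between lines. Retain those with consistent AIA labeling plus additional neurons, and save your narrow lines as comparisons.

Second, incubate food-deprived adults for 90 minutes in a two-by-two design, using 0 or 1 mM butanone and 0 or 10 mM histamine. Give three washes and measure chemotaxis on agar lacking histamine. Use two-way ANOVA to test the interaction. A usable line must learn normally without the drug and remain attracted after the drug by itself.

Third, and most important, take a line with a defect and introduce sense and antisense HisCl1 plasmids, mixed at equal concentrations, under long ins-1. This spares AIA, so renewed learning on histamine is your evidence for its involvement. Use unc-4 in separate animals to ask the same about AVF.

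Fourth, repeat those knockdowns against GFP. The RNA can move between cells, so fluorescence should vanish only where intended. Be cautious about ASI, which labels weakly and may be reached by ins-1.

Fifth, assay short ins-1 and ttx-3 intron 7 lines individually and in combination. A combination that impairs learning without histamine cannot be interpreted.

Finally, seek supporting evidence with gcy-28d::unc-103(gf). Because it silences chronically and may have undetected expression, it cannot establish timing or prove that AIA acts alone.

If you get rescue while the narrow lines learn normally, report a circuit that includes AIA. Redundancy would be likely but unproven, since the partners are unknown and the narrow drivers could just be weaker.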